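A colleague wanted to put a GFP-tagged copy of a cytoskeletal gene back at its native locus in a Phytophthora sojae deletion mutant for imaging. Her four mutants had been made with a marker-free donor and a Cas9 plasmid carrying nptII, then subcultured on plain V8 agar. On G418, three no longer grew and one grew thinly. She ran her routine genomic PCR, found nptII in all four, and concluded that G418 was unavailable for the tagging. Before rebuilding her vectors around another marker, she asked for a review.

The PCR does not support her conclusion. It detects DNA, whereas resistance requires expression, and nptII often falls silent during drug-free subculture. A fully silent copy need not suppress a fresh one or reactivate under selection, so her three sensitive lines may well be usable. The thinly growing line is the one to reject, because incomplete silencing gives many false positives.

She should proceed as follows, taking most care over the first three steps.

1. Retest the three candidates on 50 μg/ml G418 beside wild type and a resistant line, and drop any that grow at all.
2. Require undetectable nptII transcript by RT-PCR, with actin and the resistant line as controls.
3. Regenerate protoplasts without plasmid. Require good regeneration without drug and no colonies on G418. If colonies appear, change lines, or subculture further and retest.
4. Put synonymous changes in any original guide sites in the tagged donor, since Cas9 and the guide may persist. Transform with this donor and fresh nptII plasmid, selecting at 50 μg/ml.
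5. If the accompanying no-plasmid control stays clean, treat colonies as probable new transformants. Purify them through single zoospores and genotype them.
6. Compare the tagged gene's transcript with the wild-type level at the stage when it is normally expressed. A correct replacement can be silent whether or not the marker was reused.

A first batch will tell her how much screening to plan. The number of colonies needed is the number of lines wanted divided by (fraction correctly edited × fraction of those expressing).

Another selection, such as oxathiapiprolin, would be necessary if background persisted or if nptII itself had replaced the gene. The evidence for reuse is narrow and does not establish equal efficiency per protoplast, so she should validate each recipient with these checks.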